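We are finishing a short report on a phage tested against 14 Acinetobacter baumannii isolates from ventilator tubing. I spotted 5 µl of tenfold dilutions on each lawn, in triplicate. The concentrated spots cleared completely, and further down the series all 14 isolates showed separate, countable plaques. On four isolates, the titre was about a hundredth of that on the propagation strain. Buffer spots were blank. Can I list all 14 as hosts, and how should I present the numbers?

Yes, list all 14. Lawns leave infection unresolved when they show nothing, or clearing that never separates into plaques. Such pairs need passage in broth and titration on another strain before anyone calls them resistant. Every isolate of yours gave discrete plaques on dilution, and those arise through repeated rounds of replication, so you can use the plates as they stand.

Calculate each titre as the plaque count divided by the product of 0.005 ml and the dilution. For example, 15 plaques at 10^-5 would represent 3 × 10^8 PFU/ml. Divide the titre on each isolate by the titre of the same stock on the propagation strain to obtain the efficiency of plating. Tabulate the mean and spread of your triplicates, and state the medium, temperature and plaque appearance.

The four isolates with lower counts are hosts with an efficiency of plating near 0.01. Keep your conclusion to infection of this panel under these conditions. If you later want to claim that the phage suppresses growth, measure that separately.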